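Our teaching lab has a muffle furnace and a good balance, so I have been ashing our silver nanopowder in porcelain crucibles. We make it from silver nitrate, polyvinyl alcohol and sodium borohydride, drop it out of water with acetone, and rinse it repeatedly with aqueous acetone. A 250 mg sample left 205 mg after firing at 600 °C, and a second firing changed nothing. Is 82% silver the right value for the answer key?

**Best answer:** You have shown that it contains at most 82%. The reducing agent ends up as sodium borate, and aqueous acetone can leave that salt with your particles however often you rinse. Firing removes its water and leaves the rest in the crucible. Silver mixed with borate therefore reaches constant weight too.

The measurement that settles this is a silver titration. In a fume hood, dissolve an accurately weighed portion of unfired powder in nitric acid, boil off the nitrogen oxides, cool and dilute. Titrate with standard thiocyanate using iron(III) indicator. Multiply the moles of thiocyanate by 107.87 g/mol and divide by the sample mass in grams. That fraction belongs in your key. When students need a given mass of silver, they should divide it by that fraction.

Next, compare it with the ash. If they agree, the ash is probably all silver. If the titration is lower, send a sample for sodium and boron analysis. Ash could plausibly run ten or more percentage points high, but there is too little evidence to predict your gap. Weight lost below about 200 °C hints at a hydrate, although borate can be present without it.

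To identify the salt, ask for a copper-source diffraction scan of unfired powder over about 5 to 90° 2θ. Look for borate lines before silver first appears near 38°, and have every crystalline phase fitted by Rietveld refinement. For silver and tincalconite weight fractions S and T, estimate the silver content as ash fraction × S / (S + 0.69T), since tincalconite keeps 69% of its mass on dehydration. Trust the titration more, because the fit misses polymer and amorphous borate, and absorption can make silver read low.

For a cleaner product, centrifuge and wash in water alone, or dialyze, and then titrate again.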